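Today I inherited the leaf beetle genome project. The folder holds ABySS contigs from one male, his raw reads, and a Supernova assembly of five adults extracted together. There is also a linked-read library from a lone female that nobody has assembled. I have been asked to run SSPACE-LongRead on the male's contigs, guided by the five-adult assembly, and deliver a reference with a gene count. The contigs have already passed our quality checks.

Before running anything, I need to know how that guide was exported. If it is megabubbles, both haplotypes of each phased region are in there, and five beetles probably make matters worse. I would like to think clean contigs protect me, but scaffolding can install the guide's alleles as separate loci. My forecast should come from the most redundant input, so many or most complete BUSCOs could come out doubled, inflating my gene count.

Could I just re-export the pool? That remedy is untested, so the lone female is my better bet. I will assemble her reads, export with pseudohap2, and take only one of the two files.

Even that file may hold spare allelic copies. I will run BUSCO, map her reads back to look for stretches at half depth, and compare its length, omitting scaffolds under 250 bp, with her k-mer estimate. If those point to haplotigs, I will run Purge Haplotigs and measure again.

Then I can scaffold. I will rerun BUSCO on the result and on the annotation, with one isoform per locus, since genome mode can understate duplication.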